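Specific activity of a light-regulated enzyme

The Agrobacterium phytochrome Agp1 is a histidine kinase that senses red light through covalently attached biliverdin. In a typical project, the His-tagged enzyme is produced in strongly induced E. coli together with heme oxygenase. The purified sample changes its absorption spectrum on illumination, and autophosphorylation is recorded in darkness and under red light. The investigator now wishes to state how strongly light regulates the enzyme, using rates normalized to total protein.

Such rates are summed over two populations, the chains that acquired biliverdin during growth and those that did not. Both bind nickel resin and look alike on a Coomassie gel. Empty chains cannot sense red light, so any activity they retain dilutes the apparent regulation. A light-induced spectral change proves only that loaded chains are present.

The balance between the populations can be set largely by the culture. Forceful expression probably produces protein faster than the oxygenase can provide pigment, and several days of growth need not close the gap. Loaded chains may be a small minority under one condition and a large majority under another, whatever stoichiometry has been published.

The most useful step is therefore to turn expression down. Prepare one batch with the customary inducer concentration and another with a tenth as much.

Next, count the two forms by denaturing intact-protein LC-MS. Combine scans covering the elution of both, since a narrow window may favour one. After deconvolution, locate the unmodified apo chain and the holo chain about 583 Da higher. On the assumption that they ionize alike, the loaded fraction is f = holo/(apo + holo), and the mean number of chromophores per dimer is 2f. Accept a smaller yield if it brings substantially better loading.

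To fill the remaining sites, treat the gently induced batch with a tenfold molar excess of pigment. Try 40 µM protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum, shaken at 37 °C for 24 hours. Recover the enzyme on nickel resin and repeat the measurement. A smaller apo peak and greater chromophore absorbance per unit of protein indicate success. Then repeat the kinase assays and report f beside the rates.

These conditions derive from sparse evidence on smURFP. Titrate induction for each new protein, and test on an aliquot that activity survives the incubation. Variants unable to attach biliverdin may not be rescued by adding more, and denaturing MS cannot count noncovalently held pigment.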